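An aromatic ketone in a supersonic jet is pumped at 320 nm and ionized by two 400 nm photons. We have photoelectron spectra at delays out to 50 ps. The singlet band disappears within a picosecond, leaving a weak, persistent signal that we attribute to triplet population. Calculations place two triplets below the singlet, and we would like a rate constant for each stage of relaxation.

Start with the signal, S(t) = Σ σᵢNᵢ(t), where Nᵢ is a state's population and σᵢ is its detection strength. A term vanishes if either factor is small. Concluding that a missing state decays quickly assumes that its σᵢ is appreciable.

Now consider what sets σᵢ. The probe preferentially removes the excited electron, producing the cation with the same hole. Energy conservation gives

eKE ≈ E(probe) − [E(correlated cation) − E(excited state)],

where eKE is the electron's kinetic energy and both states are evaluated at the excited state's geometry. Our photons supply 6.2 eV. If the bracket approaches or exceeds that, σᵢ can be tiny however long the state lives.

It follows that we must calculate every state's dominant configuration and evaluate this expression. Triplets lacking a low-lying singlet counterpart need particular care, since no singlet signal vouches for their holes.

Finer delays cannot increase σᵢ. For negative or marginal eKE, use an extreme-ultraviolet probe and inspect high binding energies, or measure transient absorption with the same 320 nm pump. A hidden slow step remains a hypothesis until such measurements test it.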